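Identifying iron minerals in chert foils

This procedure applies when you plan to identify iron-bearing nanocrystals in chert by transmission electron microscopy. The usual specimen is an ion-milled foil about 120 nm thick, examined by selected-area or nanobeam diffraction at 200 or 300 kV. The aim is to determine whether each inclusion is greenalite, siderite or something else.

1. Finish quartz and iron valence measurements first. Quartz damage cannot be undone, and valence might change unnoticed.
2. Do not rely on the opening pattern. Quartz and double diffraction can add spots that look like the inclusion's.
3. Take timed patterns of a disposable grain with known spacings, holding tilt and flux steady. Repeat at higher flux if necessary. Reports of quartz fading while greenalite and siderite persist may cover only one chert, so this establishes your own dose.
4. Track the mineral's own reflections, since double-diffraction spots leave with the quartz. Fading despite slight retilting, altered or new spacings, or persistent quartz means you should use low-dose nanobeam diffraction on foil-spanning grains instead. Test other minerals separately.
5. If the test succeeds, irradiate each target until its quartz spots fade, then record and index. This is the step that removes the misleading spots.
6. Obtain X-ray spectra from grains spanning a foil about 70 nm thick, because overlapping quartz distorts composition. Log greenalite when the chemistry fits and suitably oriented grains show both 7.2 Å layers and a superlattice of about 23 Å.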